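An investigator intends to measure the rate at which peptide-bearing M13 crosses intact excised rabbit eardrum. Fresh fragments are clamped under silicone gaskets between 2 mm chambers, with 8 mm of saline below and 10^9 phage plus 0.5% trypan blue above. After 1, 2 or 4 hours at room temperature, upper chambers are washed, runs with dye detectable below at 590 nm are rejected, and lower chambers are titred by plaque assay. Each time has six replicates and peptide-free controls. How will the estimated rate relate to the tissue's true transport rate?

Plaque assays count infective phage arriving by any route, while trypan blue flags physical gaps. Plaques are far more sensitive, so could a leak escape the dye check? A tiny one could, but dye diffuses roughly a hundred times faster than these micrometre-long filaments, and a short fluid column drives little flow. Peptide-free phage also face the same seals and pinholes, so their counts measure any remaining leakage. Chance defects would give scattered high counts in both groups, and would not consistently favour the peptide across six replicates and three times.

The slope of counts against time, after subtracting controls, should therefore approximate the tissue's true transport rate at room temperature.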